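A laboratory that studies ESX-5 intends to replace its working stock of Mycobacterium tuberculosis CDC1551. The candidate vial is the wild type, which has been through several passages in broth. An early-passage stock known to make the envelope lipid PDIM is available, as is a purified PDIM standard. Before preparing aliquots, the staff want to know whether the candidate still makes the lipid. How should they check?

The usual test is thin-layer chromatography, and its weakness is that finding PDIM cannot prove the envelope intact. That matters for unexpectedly viable ESX-5 core mutants, which can make the lipid yet remain hypersensitive to ampicillin plus clavulanic acid after complementation. Those strains need drug plates comparing parent, mutant and complemented mutant.

This vial, however, is wild type. It has not been selected to survive the loss of an essential gene, and the only question is whether it has lost PDIM. Chromatography is the right test for that.

Grow the candidate and the early-passage stock under the same conditions, and harvest equal amounts. Inactivate them by the laboratory's validated procedure and extract the apolar lipids. Load matched amounts on a silica plate beside the standard. Develop in petroleum ether and diethyl ether at 9:1, then stain with phosphomolybdic acid and heat.

If the candidate's PDIM band is comparable to that of the early stock, prepare the aliquots. If it is absent or clearly weaker, return to the early-passage stock.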